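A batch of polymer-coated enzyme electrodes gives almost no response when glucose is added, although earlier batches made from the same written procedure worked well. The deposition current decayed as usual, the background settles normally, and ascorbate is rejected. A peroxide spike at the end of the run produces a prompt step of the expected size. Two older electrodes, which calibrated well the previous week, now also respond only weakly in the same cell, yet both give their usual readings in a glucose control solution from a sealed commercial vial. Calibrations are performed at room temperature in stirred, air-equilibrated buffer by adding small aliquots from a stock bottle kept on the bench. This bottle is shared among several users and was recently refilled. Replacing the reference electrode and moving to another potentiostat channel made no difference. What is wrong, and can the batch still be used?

The refilled glucose stock is almost certainly at fault, and the batch is probably usable. The older electrodes fail with that stock but work in the commercial control, while the peroxide step clears the electrode surface and electronics.

There are three likely explanations:

- The stock was used too soon after dissolving. Ordinary crystalline glucose is mostly the alpha anomer, whereas glucose oxidase needs beta. Standing overnight at room temperature fixes this, so rule it out if the refill was already a day old.
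- The bottle contains too little glucose, or the wrong substance, through a dilution or labeling mistake. Replace it.
- Microbes have consumed the glucose, which is plausible if old, dilute stock was topped up. Discard the bottle too.

Put two or three new electrodes in the commercial control now. A normal response confirms that their enzyme is active. Then make your own 1 M D-glucose, leave it overnight, and recalibrate. Adding 10 µL per 10 mL gives steps of about 1 mM.

If old and new electrodes both remain weak, remake the buffer and check that it is near pH 7.4. Only if the new ones alone fail should you recoat with fresh enzyme.

Meanwhile, keep the batch at 4 °C. Refrigerate your stock in dated aliquots, and warn the other users, since their calibrations since the refill are suspect.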